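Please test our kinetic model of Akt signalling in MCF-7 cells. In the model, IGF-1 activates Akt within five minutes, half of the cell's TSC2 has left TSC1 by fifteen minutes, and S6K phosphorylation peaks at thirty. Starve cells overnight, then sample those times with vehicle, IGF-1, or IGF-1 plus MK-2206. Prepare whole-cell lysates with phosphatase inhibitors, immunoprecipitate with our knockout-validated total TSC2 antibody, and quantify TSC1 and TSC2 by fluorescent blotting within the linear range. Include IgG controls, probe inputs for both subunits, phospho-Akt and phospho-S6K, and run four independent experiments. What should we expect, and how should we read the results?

I expect phospho-Akt to rise by five minutes and phospho-S6K to follow, with MK-2206 suppressing both, although sampling that ends at thirty minutes cannot establish a peak there. My real doubt is the middle step. Akt can relieve inhibition of Rheb by moving the intact TSC complex away from lysosomes, and the subunits bind through an extensive interface that I doubt phosphorylation would break so quickly. The detergent that releases my proteins also erases their location, so that kind of regulation would look like no change.

Lysis also lets separated subunits meet again, which could hide real dissociation. Dilution and cold should slow rebinding, and the phosphatase inhibitors should preserve the modification supposed to keep them apart, so I think this is the less likely explanation for a flat result. The antibody could favour one form of TSC2, which knockout validation would not reveal, but I would probably see its recovery change relative to input. Overnight starvation could alter subunit abundance, but it affects every arm equally, and the inputs will show any later degradation.

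MK-2206 blocks Akt's action on PRAS40 as well as TSC2, so losing phospho-S6K would not show that the signal passed through TSC2. I therefore need direct evidence that TSC2 was phosphorylated in the material I pull down.

I will run the experiment as designed and also probe the immunoprecipitates for TSC2 phospho-Thr1462. The model predicts that the TSC1 to TSC2 ratio falls to about half of vehicle at fifteen minutes, and that MK-2206 prevents this. I think a ratio near one is more likely. If TSC2 is phosphorylated, S6K responds and the confidence interval across four experiments excludes a halving, I will treat the dissociation step as unsupported and revise it, with relocation as a candidate that these lysates cannot test.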